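A chain of the fluorescent protein smURFP gains about 583 daltons when its pigment attaches. After strong induction in bacteria, most chains lack that extra mass, probably because the cells cannot make pigment fast enough. Gentler induction gives a larger share of finished protein.

Makers of light-cured gel beads meet a similar surprise. Plenty of initiator powder gives less uniform beads than a trace, probably because its surfactant makes the liquid jet instead of drip. In both cases, predicting quality from input is too optimistic.

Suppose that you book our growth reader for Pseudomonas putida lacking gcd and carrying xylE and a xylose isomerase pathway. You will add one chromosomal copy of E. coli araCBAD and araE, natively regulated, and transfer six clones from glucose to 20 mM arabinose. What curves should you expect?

A second sugar transporter is another input assumed to help, like inducer or initiator, though any harm would have its own mechanism. A forecast of quick, matching curves may therefore disappoint.

Be prepared for normal glucose growth but late, scattered starts on arabinose. In XylE-bearing P. taiwanensis, even this modest araE arrangement can have that effect, probably through excess transporter, whereas araCBAD alone performs well. For your species it remains a suspicion, particularly as laboratories' findings conflict.

To check, book up to a week and include clones without araE. Score lag apart from rate, then retest and sequence colonies from late wells. If araE is repeatedly broken, and a fresh build without it matches those isolates in lag and rate, continue with that build.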